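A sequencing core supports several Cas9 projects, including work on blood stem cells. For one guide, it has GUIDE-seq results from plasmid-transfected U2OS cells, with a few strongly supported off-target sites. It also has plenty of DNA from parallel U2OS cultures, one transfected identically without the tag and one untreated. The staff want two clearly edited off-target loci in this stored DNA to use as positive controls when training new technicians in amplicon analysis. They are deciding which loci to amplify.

Amplify the strongest GUIDE-seq hits from the stored DNA and measure their indels directly. This choice follows from how the reads arise. A frequently cut locus offers many opportunities for tag capture, and under the same conditions it also offers many opportunities for indel formation. Strong tag signals are therefore good leads, although read counts are not indel percentages.

That reasoning weakens when cell-line hits are used to claim specificity in primary cells treated with ribonucleoprotein. Rankings can change and rare breaks can escape capture, so such a claim calls for sequencing homology-predicted candidates together with the hits in the therapeutic cells.

The core's DNA, however, comes from the same line and transfection conditions as the discovery data, and the task needs just two positive loci. An overlooked site would not make either control less useful, so the ordinary shortlist is sufficient.

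For each hit, divide indel-containing reads by total aligned reads and compare that fraction with the untreated culture. Keep two loci that amplify cleanly and lie well above background.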